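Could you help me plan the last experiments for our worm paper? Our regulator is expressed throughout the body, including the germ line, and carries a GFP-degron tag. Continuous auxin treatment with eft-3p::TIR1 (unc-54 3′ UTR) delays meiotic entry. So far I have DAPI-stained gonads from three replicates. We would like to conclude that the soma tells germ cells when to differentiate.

Start by imaging GFP in germ cells after your exact treatment. Although designed for the soma, your driver can also degrade germline protein, which might explain the delay. Experience differs among labs, so test it directly. Calculate (treated − background)/(reference − background), using untagged worms for background and tagged, TIR1-free worms as reference. Next, repeat the imaging and scoring with germline sun-1p::TIR1 and with single-tissue drivers such as ges-1p and lim-7p. Your conclusion needs a delay from somatic depletion with germline GFP retained. Until then, report the site as unresolved.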